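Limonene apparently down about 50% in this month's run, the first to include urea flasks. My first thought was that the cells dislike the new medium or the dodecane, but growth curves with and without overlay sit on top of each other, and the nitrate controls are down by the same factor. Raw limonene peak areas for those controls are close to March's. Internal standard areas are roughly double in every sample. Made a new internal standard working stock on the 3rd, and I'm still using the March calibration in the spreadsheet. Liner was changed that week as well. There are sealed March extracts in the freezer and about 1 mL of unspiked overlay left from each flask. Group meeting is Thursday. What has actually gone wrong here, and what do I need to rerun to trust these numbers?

The new internal standard stock is almost certainly about twice as concentrated as the old one. That doubles its area and halves my calculated titers against the March calibration. Raw limonene areas in the controls are unchanged, so production is probably fine. A doubled spike volume would look identical, while the liner should have shifted both peaks.

Before Thursday, I need to do the following:

- I'll check the dilution record from the 3rd and the spike volume.
- I'll inject sealed March extracts alongside current ones. If March's area ratios reproduce, the liner is cleared. If they halve, I'll reseat or replace it, check for leaks and recalibrate.
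- I'll weigh out fresh internal standard and compare it with the suspect stock at the same nominal dilution. A twofold difference confirms the stock, while a match points to spiking.
- I'll spike about 200 µL of each retained overlay with the fresh stock and run these against new limonene standards containing that same stock, keeping the remainder sealed and cold.

No cultures need repeating. If time runs short, I can still present urea relative to nitrate, since both got the same spike, and mark absolute titers as provisional. From now on, each new stock gets compared with the old one and gets its own calibration.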